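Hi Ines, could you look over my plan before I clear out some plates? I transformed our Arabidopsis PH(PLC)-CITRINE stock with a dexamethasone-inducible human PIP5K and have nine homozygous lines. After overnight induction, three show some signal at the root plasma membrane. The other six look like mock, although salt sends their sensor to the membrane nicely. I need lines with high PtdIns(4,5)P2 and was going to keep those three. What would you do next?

Keeping only those three could throw away your strongest producers. In roots, PH(PLC) can remain cytosolic while this kinase raises PtdIns(4,5)P2 enormously. A salt response does not show that the sensor detects the kinase's product.

Let lipid measurements decide for all nine.

1. Grow each line and the parent for about six days. Set up at least three replicates of three seedlings for both dexamethasone and mock.
2. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours, then extract, run thin-layer plates, and phosphorimage.
3. Express PtdInsP2 and PtdInsP as shares of total labeled phospholipid. Work out induced/mock changes in each and in PtdInsP2/PtdInsP.
4. Retain lines with parent-like mock values whose PtdInsP2 and ratio consistently rise more than the parent's. Try a twofold threshold, which is unvalidated and should be adjusted to your scatter.
5. Find the shortest induction and a dose that work.

For supporting images, cross in a red PH(FAPP1) and watch for this PtdIns4P sensor leaving the plasma membrane. Don't rank lines with it.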